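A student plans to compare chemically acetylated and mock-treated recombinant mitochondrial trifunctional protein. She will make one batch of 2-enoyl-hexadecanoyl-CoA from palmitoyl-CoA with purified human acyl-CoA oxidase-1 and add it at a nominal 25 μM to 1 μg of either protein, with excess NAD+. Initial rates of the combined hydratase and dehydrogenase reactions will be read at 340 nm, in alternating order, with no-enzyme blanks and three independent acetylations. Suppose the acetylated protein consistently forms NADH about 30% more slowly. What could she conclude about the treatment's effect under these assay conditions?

An enzyme molecule entering this assay meets whatever the oxidase reaction left behind. If conversion was incomplete, it sees less than 25 μM enoyl-CoA, together with palmitoyl-CoA that may compete for its acyl-CoA sites. That could lower the absolute rate appreciably. However, acetylated and mock molecules meet the same mixture from the same batch, so the shortfall cannot create a difference between otherwise identical enzymes. It could alter the size of a real difference if acetylation changes substrate or inhibitor affinity, which matters for assigning kinetic constants but leaves this comparison valid.

Over the following seconds, the enzyme hydrates the substrate and oxidises the product, forming NADH. Complete conversion of 25 μM would give an absorbance change of about 0.16 in a 1 cm path, and even half that allows an initial slope to be measured. Conversion would have to be very poor for the substrate to run out before it could be read, and that would show as tiny, quickly flattening traces. Any peroxide carried over from the oxidase is likewise shared, and at tens of micromolar it is unlikely to do much during a brief measurement.

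The remaining question is whether the enzyme changes while awaiting its turn. Acetyllysine is a stable amide, and no deacetylase is present, so the modification persists. The mock protein experiences the same handling, while alternating the readings spreads any ageing of enzyme or substrate across both groups. Neither process plausibly explains a consistent deficit across three acetylations.

She can conclude that the chemical acetylation treatment lowers the combined hydratase and dehydrogenase rate by about 30% under these conditions, reporting the substrate concentration as nominal. The result does not identify which step is slowed, distinguish weaker binding from slower turnover or fewer active molecules, or establish the size of any effect in mitochondria.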